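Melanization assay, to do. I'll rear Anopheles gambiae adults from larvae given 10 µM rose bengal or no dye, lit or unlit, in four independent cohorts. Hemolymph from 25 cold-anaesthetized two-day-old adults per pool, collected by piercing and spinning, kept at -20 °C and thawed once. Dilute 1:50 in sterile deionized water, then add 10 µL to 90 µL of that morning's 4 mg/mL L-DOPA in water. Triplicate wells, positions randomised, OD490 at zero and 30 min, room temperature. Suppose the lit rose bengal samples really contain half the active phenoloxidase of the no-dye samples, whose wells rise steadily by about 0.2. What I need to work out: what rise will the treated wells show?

Let's start with what OD490 sees, which is mainly dopachrome formed from L-DOPA, whether or not an enzyme made it. If we had no phenoloxidase at all, we would still get some colour from spontaneous oxidation. That reaction is fast in alkali, but we have fresh L-DOPA in plain water, at room temperature, for only half an hour. A rough expectation is a rise of a few thousandths to 0.01. If background supplies 0.01 of our 0.2, halving the enzyme gives 0.095 plus 0.01, or 0.105. We would need a background of 0.04 just to reach 0.12.

Could leftover rose bengal add colour or photo-oxidize the substrate? It would have to persist through metamorphosis, and we then dilute the hemolymph 500-fold overall. Even hemolymph at the full larval bath concentration would give only 20 nM in the well. Its tiny absorbance disappears when we subtract the zero reading, and photochemistry from realistic traces should be negligible under room lighting.

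We also need the rate to track the amount of enzyme. We have about 18 mM substrate, and a rise of 0.2 represents roughly 0.1 to 0.2 mM product, so we consume very little. The steady control rise also argues against oxygen limitation or enzyme inactivation flattening the response.

We should therefore see the treated wells rise by about 0.1 OD490 in 30 minutes, half the no-dye rise. A substrate-only well will let us subtract the small background.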